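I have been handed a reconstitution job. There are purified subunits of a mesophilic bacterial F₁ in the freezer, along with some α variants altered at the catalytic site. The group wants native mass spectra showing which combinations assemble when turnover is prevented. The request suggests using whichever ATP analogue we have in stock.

These spectra form a ladder spaced by αβ pairs, and the lower rungs can appear when the top one does not. The third pair seems to be where small nucleotide-site changes matter. AMP-PNP, or glutamine replacing α's catalytic arginine, can leave α₂β₂γε as the largest species. So I cannot pick any analogue or score dimers as success.

I'll first give wild type ATP, ADP, ATPγS, AMP-PNP or nothing. Other labs' findings are mixed, so I need this check anyway. I'll mix α:β:γε at 3:3:1 with nucleotide and MgCl₂ at 2 mM each, for an hour at 4 °C. Each variant then gets its own comparison.

My targets are M(γε) plus one, two or three pair masses, counting tags, with and without ε. Nucleotide and magnesium stay in the measurement buffer, and desorption stays mild. I'll call the top rung missing only if wild type with ATP shows it at those settings. Even then the ring might just be fragile, so I'll try gel filtration and δ binding. Finally, I'll compare activity with cell-assembled F₁.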